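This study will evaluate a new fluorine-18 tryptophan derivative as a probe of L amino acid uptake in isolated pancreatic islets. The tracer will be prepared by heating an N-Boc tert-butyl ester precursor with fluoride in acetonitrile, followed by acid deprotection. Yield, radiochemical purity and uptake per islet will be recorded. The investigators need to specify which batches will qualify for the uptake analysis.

Enantiomeric excess will be measured before and after labeling as ee = 100 × (S − R)/(S + R), using chiral HPLC that resolves a racemic standard. Boc tyrosine-type esters partly racemize during heated labeling, unseen by ordinary purity assays, so this derivative needs checking. We will elute with tosylate, which roughly halves the loss for the tyrosine-type tert-butyl ester. Low starting ee will prompt resynthesis, while substantial loss during labeling will prompt a trial of N-trityl protection. Only batches meeting a preset product ee limit will enter the uptake analysis.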